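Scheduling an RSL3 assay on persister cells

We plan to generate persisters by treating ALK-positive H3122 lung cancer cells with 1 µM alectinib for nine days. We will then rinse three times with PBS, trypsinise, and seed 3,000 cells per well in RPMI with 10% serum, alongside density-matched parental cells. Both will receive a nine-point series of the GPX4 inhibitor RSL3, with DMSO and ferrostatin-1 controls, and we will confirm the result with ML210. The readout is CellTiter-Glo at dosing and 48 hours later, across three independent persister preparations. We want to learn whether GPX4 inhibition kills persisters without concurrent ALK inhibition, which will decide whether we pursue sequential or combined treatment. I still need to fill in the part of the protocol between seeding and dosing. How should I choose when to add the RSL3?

Three PBS rinses will remove alectinib from the medium, but they may not remove it from the cells. It is a lipophilic weak base, and after nine days at 1 µM I would expect some to be held in membranes and possibly lysosomes. That store travels through trypsinisation into the new well, where it can keep supplying drug to ALK. Since alectinib works at nanomolar concentrations, a small retained fraction could matter. Dosing the next morning might therefore test a combination while appearing to test a sequence.

Drug stuck to the old flask is left behind, and dilution and serum binding should weaken whatever leaks from just 3,000 cells. That makes retention inside the cells my main concern, although I can't predict whether it lasts hours or days. Ferrostatin-1 and ML210 will help establish that death is ferroptotic and due to GPX4 inhibition, but both would give the same answer with residual alectinib present.

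Simply waiting a week has its own cost. As ALK signalling returns, persisters can resume cycling and lose their sensitivity, so a late negative result could miss a useful window. Your CellTiter-Glo reading at dosing helps account for differences in attachment and growth, but it cannot tell you whether ALK is still inhibited.

I would choose the time from a short pilot. Wash and reseed persisters exactly as planned, scaling up at the same cell density and medium depth, and replace the medium once they attach. At about 6, 24, 48 and 72 hours, blot for phosphorylated and total ALK, alongside parental cells and persisters kept on alectinib. ERK alone would be less convincing because other receptors can reactivate it. Add RSL3 at the earliest time that ALK phosphorylation has recovered to a plateau clearly above the maintained drug control, and fix that interval for all three preparations.

In the assay itself, include persisters reseeded identically but kept on alectinib throughout. If the recovered cells remain about as sensitive as these, and more sensitive than parental cells, you have good grounds to pursue sequential treatment. If sensitivity disappears as ALK recovers, pursue the combination.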